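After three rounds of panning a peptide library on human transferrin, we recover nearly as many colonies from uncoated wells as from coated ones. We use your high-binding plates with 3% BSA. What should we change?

You have most likely enriched plastic or BSA binders, so change the surface and blocker between rounds. I would restart from your round one output with these changes:

- Alternate BSA with casein or a protein-free blocker. This also limits exposure to bovine transferrin, which can contaminate BSA.
- Preincubate phage in blocker, then deplete them in two successive blocked, target-free wells for 30 to 60 minutes each.
- Include 0.1% Tween 20 during binding, and wash 10 to 15 times, rising to 0.5% in later rounds.
- Coat transferrin overnight at 4°C at 20 to 50 µg/mL, and confirm coating with an antibody, since too little target would also give similar counts.

To identify the cause first, run a phage ELISA with each round's pool on transferrin, BSA, another blocker and bare plastic. Signal that follows BSA indicates albumin binders, while signal everywhere suggests plastic binders or sticky peptides. Little signal anywhere suggests simple carryover, so check for insert loss by colony PCR and plate uninfected cells to exclude contamination.

Aim for at least tenfold more colonies from coated wells at equal input. If two revised rounds show no separation, pan the original library against about 100 nM biotinylated transferrin in solution, depleting on streptavidin beads first and capturing on fresh ones.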